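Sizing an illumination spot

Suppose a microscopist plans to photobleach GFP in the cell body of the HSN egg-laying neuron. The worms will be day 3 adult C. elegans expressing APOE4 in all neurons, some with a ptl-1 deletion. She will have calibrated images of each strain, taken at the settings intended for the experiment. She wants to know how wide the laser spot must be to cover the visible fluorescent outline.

Soma measurements mislead when they stand in for neuronal health, because deleting ptl-1 alone makes the labeled soma look larger and dimmer without increasing internal hatching. A question about rescue would call for scoring axon path and classical degeneration in sterilized adults, then checking both against internal hatching in fertile ones.

Here, however, the visible outline is itself the quantity needed. The spot must cover it whatever determines its size. Measure the widest soma diameter in each image, and choose a spot that covers the largest outlines in both strains.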